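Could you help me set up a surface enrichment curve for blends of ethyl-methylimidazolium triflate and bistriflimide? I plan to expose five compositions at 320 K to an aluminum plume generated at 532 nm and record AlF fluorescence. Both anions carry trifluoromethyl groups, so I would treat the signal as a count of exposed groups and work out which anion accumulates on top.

Those groups don't count equally. Pure triflate gives 10–15 times less AlF than pure bistriflimide, even at similar simulated exposure, so your conversion could make a triflate-covered surface look almost free of fluorine.

Begin by alternating the pure liquids at about 42 J/cm², where triflate is weak but can be quantified. Then alternate every blend with pure bistriflimide. Compare integrated signal ratios with simulated exposure ratios, and choose averaging times from what you measure. How mixtures respond has yet to be worked out, so don't assume a straight line between the endpoints.

Next, repeat at 11 J/cm² wherever signal permits, since high fluence may sacrifice surface sensitivity. Compare both sets with simulated outer-surface exposure and bulk fluorine density. Even pure bistriflimide salts generally give relative yields closer to the bulk values, so correcting for response won't by itself deliver surface composition.

Plot your curve as relative AlF yield against composition. Call it enrichment only if a separate measurement, such as angle-resolved photoelectron spectroscopy, supports that reading.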